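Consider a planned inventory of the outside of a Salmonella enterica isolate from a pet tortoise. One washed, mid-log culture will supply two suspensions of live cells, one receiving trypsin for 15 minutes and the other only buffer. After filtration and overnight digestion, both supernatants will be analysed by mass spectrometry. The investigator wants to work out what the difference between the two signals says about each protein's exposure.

Reading the whole difference as exposure would credit secreted proteins with a location the data cannot establish. To see why, write one protein's signals as:

Treated = S + B₁

Control = B₀

Here S is material clipped from the surface, and each B is material recovered by other routes, including secretion and lysis. Then:

Treated − Control = S + (B₁ − B₀).

The difference equals S only when the backgrounds match. In live Salmonella enterica, secreted FlgM, and Sip proteins in some strains, appear with trypsin but go undetected in digested controls. For them, the control reads as zero and subtraction returns S + B₁. With the cause unresolved, S could be all of that signal or none.

The method follows from this. Compare known secreted proteins between samples, using ribosomal proteins and elongation factor Tu to watch for lysis. Similar recovery supports ordinary subtraction for those proteins. Absence from both tells you nothing until secretion is confirmed. Report trypsin-only secreted proteins as protease-dependent recovery, and establish S separately, for instance by antibody labelling of intact cells, before listing them as exposed.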